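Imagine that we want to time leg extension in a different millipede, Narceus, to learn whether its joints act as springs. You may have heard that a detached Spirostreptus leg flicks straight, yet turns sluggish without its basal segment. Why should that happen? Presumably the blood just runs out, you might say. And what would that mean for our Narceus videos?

The slowing is real. Without its coxa, that leg takes seconds, and its isolated joints don't extend at all. Escaping fluid is the likely reason, though damage to elastic muscles or a tendon hasn't been excluded. Meanwhile, the centipede Lithobius forficatus has similarly quick whole legs, and its joints stay quick alone. Whole legs therefore can't tell us the mechanism.

So for Narceus, cut midway through the segments flanking one joint, leave both ends open to prevent any pressure, and bend it. If it snaps back, call it a spring.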